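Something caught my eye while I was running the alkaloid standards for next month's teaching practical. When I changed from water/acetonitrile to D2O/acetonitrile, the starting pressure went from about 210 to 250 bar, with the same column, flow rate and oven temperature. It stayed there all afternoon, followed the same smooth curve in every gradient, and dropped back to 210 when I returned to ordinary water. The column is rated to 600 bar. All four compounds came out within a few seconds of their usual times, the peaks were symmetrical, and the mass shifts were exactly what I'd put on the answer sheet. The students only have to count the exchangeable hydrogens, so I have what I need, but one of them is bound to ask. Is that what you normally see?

Yes, that's normal. D2O is about 23% more viscous than ordinary water at room temperature, and a little less than that in a warm oven. At a fixed flow rate, pressure scales with viscosity, so your 19% rise is just what I'd expect. The repeatable curve and the return to 210 bar confirm that it's simply the solvent, and you have plenty of room below 600 bar. Retention shifts of a few seconds are normal too, so I'd run the practical as it is.

For the student who asks, you could say that heavy water molecules hold on to each other slightly more strongly and rotate more sluggishly, so the liquid takes more pressure to push through the column. They may guess that it's because D2O is denser, but it's only about 11% denser, and viscosity is what sets the back pressure. If you'd like an extension question, give them the viscosities at 25 °C (0.89 mPa·s for H2O and 1.10 for D2O) and have them predict the pressure from 210 bar. They'll get about 260, which is pleasingly close given the acetonitrile and the oven.

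On the day, keep the D2O capped, since it picks up moisture from the air, and allow the same flushing time that you used for this run so the mass shifts stay clean. It's also worth writing both starting pressures on the handout, so nobody mistakes the rise for a blockage.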